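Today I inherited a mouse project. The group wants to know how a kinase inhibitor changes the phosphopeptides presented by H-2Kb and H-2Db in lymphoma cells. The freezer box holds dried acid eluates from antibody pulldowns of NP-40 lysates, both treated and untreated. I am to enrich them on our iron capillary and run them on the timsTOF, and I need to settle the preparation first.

These are mouse ligands, but the chemistry is the same as for HLA. My usual C18 tip could lose the polar peptides and concentrate leftover NP-40. Ion mobility cannot rescue that, because suppression happens earlier, in the source. I will use a hydrophilic interaction (HILIC) tip.

DNA could jam the capillary, so each tube first gets 5 U of Benzonase in 100 µL of 20 mM Tris, pH 8, with 2 mM MgCl₂, for an hour at 37 °C. Then I will add phosphopeptide standards and dry it.

Each residue goes into 10 µL of 200 mM ammonium formate, pH 3, followed by 90 µL of acetonitrile, and onto equilibrated polyhydroxyethyl aspartamide. After a wash in matching solvent, two 100 µL portions of 50% acetonitrile/0.2% acetic acid will bring the peptides off.

Once they are thoroughly dry, I will block their carboxylates in the hood with anhydrous 3 M methanolic HCl. Two 15-minute rounds suffice, and going longer invites side reactions.

I cannot assume how much phosphopeptide signal I will gain, so I will first divide a spare eluate between HILIC and C18.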